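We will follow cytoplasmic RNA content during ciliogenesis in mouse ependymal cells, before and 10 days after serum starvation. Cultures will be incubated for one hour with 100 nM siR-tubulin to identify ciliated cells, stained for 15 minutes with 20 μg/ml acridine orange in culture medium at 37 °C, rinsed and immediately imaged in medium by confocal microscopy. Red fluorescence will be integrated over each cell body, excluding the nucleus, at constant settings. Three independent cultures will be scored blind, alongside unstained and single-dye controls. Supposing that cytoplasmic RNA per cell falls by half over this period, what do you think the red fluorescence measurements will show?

The acridine orange is being applied to living cells. It is a weak base that accumulates in lysosomes and other acidic vesicles, where it stacks and fluoresces red. Non-RNA staining within cilia would contribute little to a cell-body measurement, but these vesicles will probably dominate it.

The red signal is therefore unlikely to track the halving of RNA. It will mainly reflect acidic compartment volume and pH, and could stay level or rise as serum starvation expands the lysosomal system. Blinding and single-dye controls cannot separate these sources.

Bafilomycin pretreatment would expose the vesicular contribution. To measure RNA, stain fixed, permeabilised cells with an RNA dye and subtract matched RNase-treated controls.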